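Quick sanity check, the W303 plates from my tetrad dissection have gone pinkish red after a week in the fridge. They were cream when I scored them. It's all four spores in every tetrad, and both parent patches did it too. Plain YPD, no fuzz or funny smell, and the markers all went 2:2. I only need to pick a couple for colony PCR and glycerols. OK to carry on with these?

Yes, carry on. Standard W303 carries ade2-1, so once the cells use up the adenine in plain YPD, they accumulate an intermediate of adenine synthesis that forms a red pigment. The colour often deepens in the fridge. Both parents turned red, so you'd expect all four spores to do the same, and a week at 4°C is no problem for viability.

- For colony PCR, the pigment doesn't matter, but fresh cells amplify more reliably. You can try straight from the plate by heating a barely visible dab in 20 microlitres of 20 mM NaOH at 95°C for 10 minutes, spinning, and using 1 microlitre in a 25 microlitre reaction. Patch the same colonies as you pick, so you have fresh cells tomorrow if a band is weak.
- For glycerols, streak for singles, grow one overnight in YPD with about 40 mg/l extra adenine, and mix with an equal volume of sterile 30% glycerol before freezing at minus 80°C. Run your confirming PCR on the clone that you freeze.

The same adenine supplement in your plates will keep future colonies paler and help them grow a little better. If an occasional white colony appears in an otherwise red streak on plain YPD, choose a normal-sized red one, since the white ones are often petites or have picked up another mutation in the adenine pathway.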